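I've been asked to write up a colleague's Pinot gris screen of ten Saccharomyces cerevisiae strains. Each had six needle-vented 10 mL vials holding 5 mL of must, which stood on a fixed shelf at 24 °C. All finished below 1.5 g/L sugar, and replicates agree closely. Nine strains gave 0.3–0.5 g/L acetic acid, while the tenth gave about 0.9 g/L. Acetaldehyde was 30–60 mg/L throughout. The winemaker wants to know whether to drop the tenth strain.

Most people would compare strain means and flag the high producer. Is there any reason for me to blame the vials instead?

There could be if they had been shaken. At this scale, shaking loosens agreement between replicates, probably by aerating them. It tends to pull acetic acid down in 5 mL, yet in 3 mL it lifts acetic acid and acetaldehyde well beyond the wine range, even with mean CO2 curves that track bigger shaken vessels.

These vials held 5 mL and sat on a shelf, which is already the most repeatable of the tested conditions. Labs don't all see the same behaviour, so I should still check the numbers in hand. The replicates are close, the wines are dry, acetaldehyde is ordinary, and the excess acid belongs to one strain. Nothing points to aeration.

I will run the usual one-way ANOVA with Tukey comparisons, inspect the residuals and report means with confidence intervals. Provided the difference holds, I will recommend dropping the tenth strain for this must.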